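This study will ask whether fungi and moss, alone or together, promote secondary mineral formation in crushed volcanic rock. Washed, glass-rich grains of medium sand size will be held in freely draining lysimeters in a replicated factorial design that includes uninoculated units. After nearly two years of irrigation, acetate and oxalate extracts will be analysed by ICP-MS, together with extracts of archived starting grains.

Archived yields will not be treated as zero points. Rock like this can become less extractable during leaching, making subtraction return negative amounts. Loss of grinding-damaged surfaces could be responsible, as could the removal, ageing or coating of glass, carbonate or older alteration products.

We will check for a decline using triplicates and reagent blanks before irrigation, after several months and at termination. If one appears, our first approach will be to contrast each treatment with uninoculated lysimeters irrigated equally long. We will report relative effects on operationally defined extractable pools.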